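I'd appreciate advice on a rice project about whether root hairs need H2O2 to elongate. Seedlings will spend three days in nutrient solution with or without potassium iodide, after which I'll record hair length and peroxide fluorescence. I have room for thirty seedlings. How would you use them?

Include superoxide staining. In Arabidopsis, iodide raises that signal in repeatedly dosed petals (on the evidence of unquantified, single-dye images), whereas other labs find it lowers staining in pathogen-exposed or ROS-overproducing mutant roots. Assume no particular direction in rice, and don't attribute shorter hairs solely to peroxide loss.

Grow fifteen seedlings per treatment. After measuring hairs, stain five with CM-H2DCFDA for H2O2 and five with dihydroethidium for superoxide, comparing against mock at fixed settings. Keep five to confirm any superoxide shift with nitroblue tetrazolium, and report both signals alongside hair length.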